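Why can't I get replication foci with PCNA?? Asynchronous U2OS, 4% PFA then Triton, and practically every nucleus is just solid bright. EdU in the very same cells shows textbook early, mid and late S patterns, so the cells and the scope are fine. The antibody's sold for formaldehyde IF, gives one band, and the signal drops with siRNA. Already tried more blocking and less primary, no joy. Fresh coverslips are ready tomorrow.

Soluble PCNA is almost certainly hiding your foci. PFA fixes the large free pool along with the fraction at forks, so extract before fixing tomorrow.

1. Rinse in cold PBS.

2. Incubate on ice in CSK buffer (10 mM PIPES pH 6.8, 100 mM NaCl, 300 mM sucrose, 3 mM magnesium chloride) with 0.2 to 0.5% Triton. Try 2 and 5 minutes, pipetting gently because extracted cells lift easily.

3. Fix immediately in 4% PFA for 10 minutes.

4. Follow with methanol at minus 20 °C for 10 minutes, which exposes the epitope for clones such as PC10.

5. Do the EdU click reaction, then block and stain at your original primary dilution.

Also fix one coverslip in cold methanol alone, which often reveals foci and is your fallback if extraction strips the cells.

You'll know it has worked when EdU-negative nuclei go nearly dark and PCNA matches a 10 minute EdU pulse. If they stay solid, extract for longer.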